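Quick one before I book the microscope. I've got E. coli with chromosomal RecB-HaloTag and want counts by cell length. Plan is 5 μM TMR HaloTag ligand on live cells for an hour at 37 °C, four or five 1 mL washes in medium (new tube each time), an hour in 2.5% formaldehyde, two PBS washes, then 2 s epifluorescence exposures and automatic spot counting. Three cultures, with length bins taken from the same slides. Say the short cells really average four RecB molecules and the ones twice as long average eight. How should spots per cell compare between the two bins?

I start from four molecules in a short cell and eight in one twice as long, which means the same density in both bins. Anything that loses a fixed fraction of molecules, such as incomplete labelling or bleaching, cancels in the ratio, especially as both bins share slides.

My first worry would be leftover dye, since 5 μM is a vast excess over the tag and a stuck fluorophore can look like a labelled protein. A constant two false spots per cell would turn eight versus four into ten versus six, a ratio of about 1.7, and it would take four per cell to reach 1.5. That much seems unlikely. If each wash leaves roughly 2% of the liquid, four or five washes take the external dye down to picomolar levels or below, and changing tubes removes dye held on the plastic. Unreacted ligand can leave the live cells during washing, and it lacks a free amine for formaldehyde to anchor efficiently. Whatever still diffuses will blur into haze over 2 s. I would expect well under one false spot per cell, which an identically treated untagged strain would confirm. Sticking should also scale with cell size, which would largely preserve the ratio.

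I also wonder about spots merging. With a resolution of roughly 250 to 300 nm and a short cell's projected area of roughly 2 μm², I might lose 10 to 20% of counts to overlap. The long cells have about the same crowding, so their loss is only slightly greater.

So I expect about twice as many spots per cell in the long bin, with similar spots per micrometre. The means should be near four and eight, probably a little lower, such as three to four versus six to seven. I would book the microscope.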